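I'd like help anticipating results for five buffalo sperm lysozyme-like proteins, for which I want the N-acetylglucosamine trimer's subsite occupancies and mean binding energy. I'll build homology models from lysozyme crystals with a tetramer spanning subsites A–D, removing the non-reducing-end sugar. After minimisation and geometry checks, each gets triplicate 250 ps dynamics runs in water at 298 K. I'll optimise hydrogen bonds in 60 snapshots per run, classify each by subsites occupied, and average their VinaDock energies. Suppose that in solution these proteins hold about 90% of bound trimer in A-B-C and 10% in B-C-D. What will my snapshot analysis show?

Let's trace the sugar from the crystal to your final average. The tetramer lies with its non-reducing end in subsite A and its reducing end in D. Deleting the non-reducing sugar empties A, so every model starts with its trimer in B-C-D. Minimisation only settles it into the nearest energy minimum, and geometry checks won't object.

To reach A-B-C during dynamics, the trimer must break its hydrogen bonds and stacking contacts and move by a whole residue. Because successive sugars face opposite ways, it must also turn over, or leave and rebind. As a rough estimate, that takes microseconds or longer, whereas your three runs total 0.75 ns per protein. Even exchange within tens of nanoseconds would be too slow. The sugar in D may fray towards solvent, but that does not fill A. Optimising hydrogen bonds and scoring the snapshots then leaves the register unchanged, so the dominant solution state never enters your average.

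You might also wonder whether a trimmed tetramer sits differently from a real B-C-D trimer. It could retain some local strain, particularly at D, but much of that should relax during minimisation and dynamics. That error is small beside omitting 90% of the bound population. The energies are unlikely to warn you of the omission, since a 9:1 ratio corresponds to only about 1.3 kcal/mol at 298 K, within Vina's usual error.

Expect essentially all 180 snapshots per protein to be B-C-D, perhaps with some classified as B-C, and essentially none in A-B-C. The triplicates will agree because they share a starting pose, and their mean energy will describe the minor binding mode. Build A-B-C complexes too, by deleting the reducing-end sugar or using trimer-bound templates, and report the two sets of scores separately. Actual occupancies would need free-energy calculations or enhanced sampling that connects the registers, or an experimental measurement.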